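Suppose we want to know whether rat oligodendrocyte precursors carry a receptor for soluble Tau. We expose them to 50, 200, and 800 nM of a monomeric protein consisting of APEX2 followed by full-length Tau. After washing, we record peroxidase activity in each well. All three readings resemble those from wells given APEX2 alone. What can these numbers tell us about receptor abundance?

Each reading, after subtracting a cell-only blank, equals specific activity multiplied by retained protein. Dividing by specific activity therefore gives Tau-mediated binding plus background sticking. Equimolar free enzyme estimates that background, so, with normalized signals:

Net binding = fusion signal − free enzyme signal.

In a simple one-site model, net binding = Bc/(K + c), where B is site abundance, c is free probe concentration, and K is the fusion's dissociation constant. This approaches zero when B is tiny or K is huge. One flat curve cannot distinguish the two.

Here K is suspect. N-terminal APEX2 can eliminate Tau binding while leaving the heparin-binding repeats intact, plausibly by hiding an N-terminal contact, though direct proof is lacking.

We must therefore hold B constant and move the tag. Prepare the C-terminal fusion and titrate both orientations and free enzyme on one cell line at the same three doses, serum-free, for 30 minutes at 4 °C, followed by cold washes. If only the C-terminal curve rises, take that probe back to the precursors. If both stay flat, test untagged Tau before inferring anything about B.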